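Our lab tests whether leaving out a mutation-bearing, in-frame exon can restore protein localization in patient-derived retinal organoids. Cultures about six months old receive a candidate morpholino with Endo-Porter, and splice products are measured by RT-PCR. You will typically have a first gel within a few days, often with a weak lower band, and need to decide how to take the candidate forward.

The usual response is to increase the concentration, but this risks injuring tissue that may only need longer.

1. Stay near 10 µM and monitor lactate dehydrogenase release, because toxicity can begin around 25 µM.
2. Compare single and weekly dosing for at least four weeks, because skipping can slowly reach roughly a third and over half, respectively.
3. Track 100 × skipped / (skipped + full-length) weekly against age-matched controls, because those estimates rest on sparse evidence.
4. Extend or repeat treatment before strengthening it, because the response may still be growing.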